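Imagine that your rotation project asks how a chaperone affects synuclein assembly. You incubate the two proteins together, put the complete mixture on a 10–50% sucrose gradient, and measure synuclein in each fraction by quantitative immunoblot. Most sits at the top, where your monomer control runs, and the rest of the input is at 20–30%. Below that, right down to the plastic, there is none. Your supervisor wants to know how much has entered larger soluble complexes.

Can you take those positions at face value? Remember when you cannot. If synuclein reaches the heaviest sucrose, it might be fibrils, dense oligomers or both, and you have to pellet the fibrils in ordinary buffer before fractionating what stays dissolved. Your tube has nothing down there, so that extra spin would settle nothing.

Go ahead with the familiar calculation. Correct the signals for fraction volume, add those below the monomer zone, and divide by the total. That is the share in larger complexes stable enough to survive the run.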